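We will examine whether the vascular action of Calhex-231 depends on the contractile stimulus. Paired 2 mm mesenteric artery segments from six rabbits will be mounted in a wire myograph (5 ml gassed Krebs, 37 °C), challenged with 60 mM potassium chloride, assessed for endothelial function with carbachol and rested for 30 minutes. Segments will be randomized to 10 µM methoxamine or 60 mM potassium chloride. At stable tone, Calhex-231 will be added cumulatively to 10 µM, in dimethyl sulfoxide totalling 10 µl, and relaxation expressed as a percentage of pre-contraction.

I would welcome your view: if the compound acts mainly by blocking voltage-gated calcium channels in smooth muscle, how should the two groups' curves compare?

It helps to start with where each contraction gets its calcium. Potassium at 60 mM depolarizes the muscle, and the sustained tone depends almost entirely on entry through voltage-gated channels. Methoxamine acts through α1 receptors, which also recruit store release, receptor-operated entry and calcium sensitization. By the plateau in small mesenteric arteries, however, much of that tone also depends on voltage-gated entry, so a channel blocker has a target in both groups.

The solvent could contribute, because dimethyl sulfoxide can relax arteries and accumulates with each dose. Your total is 10 µl in 5 ml, or 0.2%, reached only at the last addition. Substantial relaxation generally needs concentrations of roughly a percent or more. I would expect a few percent of tone at most here, too little to produce a full curve, and a vehicle time control would capture it along with any drift.

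Calhex-231 also modulates the calcium-sensing receptor, so an endothelial effect could influence the comparison. High potassium suppresses relaxation through hyperpolarization, whereas methoxamine leaves that route available. This could shift the methoxamine curve somewhat, but it would have to rival channel block to change the overall pattern, contrary to your premise.

You should therefore see substantial, concentration-dependent relaxation in both groups over a broadly similar concentration range. Potassium tone should be about as sensitive as methoxamine tone or somewhat more so, and methoxamine may leave a resistant component. Whether either reaches full relaxation depends on the potency relative to your 10 µM limit. Strong relaxation of methoxamine tone with little effect against potassium would argue against your mechanism, pointing towards potassium channel opening or interference with receptor signalling.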